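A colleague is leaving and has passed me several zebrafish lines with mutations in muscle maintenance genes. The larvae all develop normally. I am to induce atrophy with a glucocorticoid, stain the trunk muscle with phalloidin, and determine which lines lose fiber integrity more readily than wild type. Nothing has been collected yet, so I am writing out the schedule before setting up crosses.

The standard routine is to dose, anesthetize and fix, but it can yield flawless-looking muscle even with atrophy genes switched on. The likely reason is that larvae move too little to rip weak fibers loose. My schedule therefore needs a spell of heat-driven swimming just before fixation.

1. I will assign each line to four groups, covering drug or vehicle with or without heat. Each needs at least 20 larvae across three independent experiments.
2. I will give 120 µM dexamethasone from 4 to 6 days post-fertilization, avoiding any earlier warming, which can be protective.
3. At the end, I will keep the challenged larvae at 39 °C for 1 hour, fully awake. Everything depends on this, so I will put a thermometer in the medium and match volumes and timing. The rest stay at 28.5 °C.
4. During that hour I will compare activity, since a line that barely swims could escape damage.
5. I will tally deaths, anesthetize with 0.2 mg/mL tricaine, and promptly fix in 4% paraformaldehyde for at least 18 hours at 4 °C.
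6. After staining, I will mask the labels and count curled stumps that have pulled away from somite boundaries.
7. I will compare classes of 0, 1–6, and 7 or more by chi-square, switching to an exact test for sparse counts.

These values have not been widely tested, so a pilot comes first. It should leave vehicle controls almost untouched and treated wild types slightly damaged. Deaths or heavy damage everywhere would call for less time. If nothing tears, I will verify fbxo32 and trim63a induction in unheated siblings before pushing harder.

Tearing in heated mutants given only vehicle would point to drug-independent fragility. Since heat also acts directly on proteins, I will describe my result as susceptibility to detachment during heat challenge.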